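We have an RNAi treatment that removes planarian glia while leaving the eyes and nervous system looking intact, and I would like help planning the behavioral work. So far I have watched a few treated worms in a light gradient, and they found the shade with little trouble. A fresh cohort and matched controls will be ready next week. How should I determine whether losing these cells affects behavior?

Build the experiment around testing the same worms before and after sustained overstimulation. At rest, glia-depleted animals may trail controls only slightly. After prolonged light and shaking, they can arrive late or not at all, while controls cope. Testing only rested worms, or rousing them with a few seconds of vibration, could miss that difference.

1. Try the challenge in step 3 on spare controls, and soften it if their phototaxis deteriorates.
2. Block outside light, start the experimental worms at the center of the gradient, and film both groups for five minutes.
3. Shake both groups continuously for 20 minutes on an orbital shaker at 50 to 100 rpm, with an LED lamp shining on them from 25 to 30 centimeters. Use identical dishes and volumes of planarian water, and check that the temperature stays steady.
4. Film again straight away, without dark acclimation. The recovery time is unknown, so stagger batches to give each the same short transfer. Also retest some unstimulated worms to reveal any effect of repetition.
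5. Score positions each minute, with higher numbers toward the dark. Include worms that never get there.
6. Test group means against the midpoint with Bonferroni-corrected one-sample t-tests, excluding time zero, and compare the groups directly.
7. Estimate (RNAi after − RNAi before) − (control after − control before), allowing for batches and repeated measurements. A negative estimate points to a defect brought out by stimulation.
8. Check speed and heading to distinguish weak movement from poor steering, then verify glial loss.

The supporting evidence is narrow, and partial depletion may produce a smaller effect. Glia may clear transmitters and waste that accumulate during activity, but that explanation is untested. If your target is expressed elsewhere, a deficit alone will not establish that glia are the cause.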